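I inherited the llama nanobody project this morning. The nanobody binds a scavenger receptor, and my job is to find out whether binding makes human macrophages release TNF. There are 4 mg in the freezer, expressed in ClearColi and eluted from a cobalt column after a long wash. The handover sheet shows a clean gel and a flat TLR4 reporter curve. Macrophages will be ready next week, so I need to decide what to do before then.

I should treat the nanobody with polymyxin B resin despite that flat curve. ClearColi preparations can carry stimulants that TLR4 misses, probably lipoproteins, and I could mistake their TNF for the nanobody's. I'll mix 200 µl of washed resin per milligram for 8 hours at room temperature, piloting first because support for these conditions is thin. Then I'll titrate treated and untreated nanobody at equal concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal at my dose. Ordinary reporters might barely notice the contaminants, however well they detect synthetic lipopeptide.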